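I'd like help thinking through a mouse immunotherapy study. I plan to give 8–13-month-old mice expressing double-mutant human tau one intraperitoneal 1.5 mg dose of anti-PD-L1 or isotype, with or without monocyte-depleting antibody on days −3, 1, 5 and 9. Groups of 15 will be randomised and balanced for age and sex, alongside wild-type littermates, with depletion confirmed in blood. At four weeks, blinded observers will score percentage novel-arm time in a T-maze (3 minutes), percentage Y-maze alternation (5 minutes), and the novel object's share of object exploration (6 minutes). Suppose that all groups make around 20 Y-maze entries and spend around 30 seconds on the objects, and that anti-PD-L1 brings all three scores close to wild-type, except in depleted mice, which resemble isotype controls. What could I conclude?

All three tasks rely on exploration, so I would first ask whether tau or treatment could change the scores simply by changing how much the mice move. That would need a marked difference in activity, or so little sampling that the scores became unreliable. Your groups make similar numbers of arm entries and spend similar time on the objects, both in adequate amounts, and the scores are proportions. Activity is therefore an unlikely explanation for a near-complete rescue across three tasks.

The step your blood counts can't see is what else the depleting antibody does. If it targets CCR2, for example, it could also affect some activated T cells while the monocyte counts look exactly as intended. To mislead you, that effect would have to abolish the benefit independently of monocyte loss. It is possible, but monocytes are the main population removed and remain the likelier explanation. General harm from depletion is also unlikely to be masking a rescue, since depleted mice explore normally and do no worse than isotype controls, although that last comparison is less informative if the controls are already at chance.

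You could conclude that a single anti-PD-L1 dose improves spatial working memory and recognition memory in these tau mice to near wild-type levels at four weeks, and that the benefit is lost with monocyte depletion around the time of treatment. That supports a requirement for monocytes, with the usual qualification about the antibody's selectivity. Base the dependence claim on the treatment-by-depletion interaction in your four transgenic groups. These results alone would not show that monocytes enter the brain, that tau pathology falls, or that the benefit lasts beyond four weeks.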